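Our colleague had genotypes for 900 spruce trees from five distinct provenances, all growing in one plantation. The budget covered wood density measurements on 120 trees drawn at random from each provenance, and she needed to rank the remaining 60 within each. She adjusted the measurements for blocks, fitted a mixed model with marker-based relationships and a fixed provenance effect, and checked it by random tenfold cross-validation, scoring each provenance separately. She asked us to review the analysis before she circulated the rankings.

A fixed provenance effect deserves scrutiny when the trees to be ranked come from a provenance with no measured members. Prediction then rests wholly on other populations, and the fixed effect discards differences among them that may help estimate allele effects. Ranking within the new provenance often suffers, and fixed principal components occasionally do much greater harm. Random folds conceal this, so such a job calls for an intercept-only default, tested by withholding entire provenances. Published experience with that penalty is mixed, which is another reason to run the test if she ever adds an unmeasured seed source.

Here, however, every provenance contributes 120 randomly chosen trees to training. Each candidate's own population is well represented, and keeping or dropping the provenance term should make very little difference. Her random folds also mimic the real task, which is to predict unmeasured trees among measured ones of the same origin. By scoring provenances separately, she has kept their mean differences from inflating accuracy.

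The analysis is sound, and she can circulate the rankings as they stand.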